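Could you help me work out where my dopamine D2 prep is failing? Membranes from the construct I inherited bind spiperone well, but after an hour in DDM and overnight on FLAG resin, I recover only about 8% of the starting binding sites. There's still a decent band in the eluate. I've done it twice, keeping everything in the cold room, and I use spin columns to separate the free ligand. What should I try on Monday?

My best bet is that the receptor is unfolding in DDM. D2 is fragile once stripped of lipid, and FLAG captures dead receptor perfectly well, so you still get a band. On Monday, solubilise in 1% DDM with 0.2% CHS, keeping 0.05% DDM with 0.01% CHS thereafter, in HEPES pH 7.5, 300 mM NaCl and 10% glycerol. Cut resin binding to one or two hours and assay the same day. Elute with FLAG peptide (plus EDTA for M1), since acid would kill it.

The next possibility is that the assay undercounts soluble receptor. Spiperone partitions into micelles, and receptor can die during a warm incubation or stick to the spin column. Incubate on ice for a couple of hours, equilibrate the columns in detergent buffer, and check whether tripling the radioligand raises specific binding, using 10 µM butaclamol for the blanks. Third, active receptor may simply be left behind through poor extraction or capture.

To separate these, split one membrane aliquot between DDM, DDM/CHS and 1% LMNG with 0.1% CHS. Count total sites in the extract, pellet, flow-through and eluate at matched detergent concentrations where possible, and reassay some extract after a night in the cold. A decline overnight means instability, while immediate loss means either rapid unfolding or the assay. Sites in the pellet call for more detergent per milligram of membrane. Sites in the flow-through call for more resin or, with M1, checking that calcium is present.

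If recovery stays poor, add an antagonist such as 10 µM haloperidol before solubilising and keep it throughout. You'll need to remove it thoroughly before assaying, so first test the idea by prelabelling membranes with tritiated spiperone and following bound counts through a small prep.

Sequence that inherited plasmid too. Check that the palmitoylated cysteine at the end of helix 8 (Cys443 in D2 long) is still there, since losing a palmitoylation site can look harmless in membranes yet destabilise a receptor in detergent. That may not hold for D2, so if it's missing, restore it and compare how fast the two versions lose binding in your final detergent. If the construct is essentially wild type, your fallback is a stabilised construct like the one crystallised with risperidone, provided you don't need signalling.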